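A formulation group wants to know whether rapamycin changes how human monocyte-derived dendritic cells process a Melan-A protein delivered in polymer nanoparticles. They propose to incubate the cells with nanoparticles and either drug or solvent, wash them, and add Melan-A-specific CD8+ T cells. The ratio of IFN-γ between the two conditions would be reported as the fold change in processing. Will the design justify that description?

It will not, as a simple model of the signal shows. Below saturation, approximate the nanoparticle response as U × P × S, where U is uptake, P is processing, and S covers the shared steps from epitope display to cytokine secretion. Let u, p and s be the factors by which the drug changes them. Then:

Particle ratio = drug response / solvent response ≈ u × p × s.

Calling this ratio p assumes that both u and s equal one. Yet rapamycin-treated EBV-transformed B cells and T2 cells elicit less IFN-γ from gp100-specific T cells even with minimal peptide. This happens despite extensive washing and normal early viability, uptake and surface MHC-I, and probably means that s is below one. For primary dendritic cells with polymer particles, it is a risk that needs checking.

Minimal peptide bypasses uptake and processing, so:

Peptide ratio ≈ s.

Particle ratio / peptide ratio ≈ u × p.

The cancellation is approximate and requires both antigens to be similarly sensitive to suppression. The procedure follows from that requirement.

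1. Test drug against solvent with subsaturating minimal Melan-A peptide and the normal wash. A ratio near one makes general suppression unlikely.
2. Titrate both antigens to similar, subsaturating responses, since a plateau can conceal a change in s.
3. Run them together at every drug dose for each cell preparation. This measures suppression while leaving it in place.
4. Normalize each to its own solvent control, compare the ratios directly, and measure uptake.
5. If suppression appears, add the usual number of washed, antigen-free, drug- or solvent-treated cells to untreated, peptide-loaded cells and T cells. A decrease points to carryover or another transferable factor. Its absence suggests weaker stimulators but leaves contact transfer of drug open.

The group should add the matched peptide arm and report only a difference from it, unexplained by uptake, as a possible change in processing.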